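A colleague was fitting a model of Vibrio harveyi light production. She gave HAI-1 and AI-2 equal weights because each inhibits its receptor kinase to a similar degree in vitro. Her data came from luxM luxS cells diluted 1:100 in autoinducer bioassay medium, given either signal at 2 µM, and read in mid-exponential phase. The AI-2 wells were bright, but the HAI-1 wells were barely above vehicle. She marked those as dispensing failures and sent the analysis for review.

The excluded wells should go back in, because near darkness is the expected result. Under these conditions, HAI-1 should be predicted at roughly 0.1% of the AI-2 output. Similar kinase inhibition does not imply similar light. Bound LuxN is only partly inhibited, and the receptors without ligand continue to feed the same relay, leaving too little LuxR.

The model should start from all signals present at measurement. Here that is effectively HAI-1 alone, since the strain's own CAI-1 builds up mostly toward stationary phase. Substituting bright overnight values could bring in a second signal unnoticed.

To settle the dispensing question, she should add 0.1 µM D-HAI-1 to 0.2 µM AI-2 with the same equipment, alongside each signal alone and vehicle. After dividing blank-corrected light by optical density, she should compare the mixture with the sum of the single responses minus vehicle. About double the AI-2 response would show active, synergistic HAI-1.

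Laboratories do not all agree on these magnitudes, so she should measure early and late responses herself before fixing any weights.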